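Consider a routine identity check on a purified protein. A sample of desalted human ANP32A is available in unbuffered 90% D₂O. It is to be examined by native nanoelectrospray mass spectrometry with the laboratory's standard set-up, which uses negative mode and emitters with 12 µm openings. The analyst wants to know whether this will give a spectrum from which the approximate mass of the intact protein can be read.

ANP32A is extremely acidic, and this particular protein keeps its negative-ion signal in 90% D₂O. Many others do not. When sprayed in negative mode from unbuffered heavy water through wide emitters, basic and even moderately acidic proteins can fade until an abundant component seems absent. Such proteins are best sought in H₂O or in positive mode.

Because ANP32A is largely spared and is the only component of interest, neither change is needed here. Record the spectrum with the standard set-up and read the mass as usual, allowing for exchanged deuterium.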